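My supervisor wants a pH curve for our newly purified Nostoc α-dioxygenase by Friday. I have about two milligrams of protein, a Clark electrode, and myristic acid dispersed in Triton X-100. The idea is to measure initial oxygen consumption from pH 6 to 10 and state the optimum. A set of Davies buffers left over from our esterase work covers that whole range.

Those bottles all contain phosphate, which can cost an α-dioxygenase much of its activity. The loss needn't be equal across pH, so I could create an optimum that normalizing wouldn't fix. HEPES, MOPS and PIPES are risky replacements. I'll start instead with acetate at 6, Tris–HCl from 7 to 9 and glycine–NaOH from 9 to 10, each alone at 0.1 M. This homologue is untested, so I'll compare Tris against Davies at 7 and against glycine at 9. Wherever a pair disagrees, I'll show both rates as a buffer effect.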